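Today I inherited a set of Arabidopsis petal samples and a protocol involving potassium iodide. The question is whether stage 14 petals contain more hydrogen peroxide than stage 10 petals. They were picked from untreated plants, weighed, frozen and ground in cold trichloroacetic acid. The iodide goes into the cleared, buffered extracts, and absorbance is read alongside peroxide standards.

Does the iodide complicate my interpretation? It can when living buds receive it for days, because petal superoxide signal may rise as H2O2 falls. Reports on that are mixed, so anyone dosing buds should check with both stains. Here, though, iodide first meets the material after acid extraction, when no living cells remain to respond. It is simply the detection reagent, and I need no superoxide stain. I will keep incubation times equal, subtract blanks, read concentrations from the standard curve, normalise to fresh weight and compare the stages as usual.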